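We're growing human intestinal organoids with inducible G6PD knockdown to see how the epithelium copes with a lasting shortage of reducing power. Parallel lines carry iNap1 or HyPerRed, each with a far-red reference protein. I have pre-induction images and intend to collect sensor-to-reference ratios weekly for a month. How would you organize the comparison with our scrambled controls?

I would make each week's comparison conditional on a functional test. Long-term interference with NADPH production may switch off sensor fluorescence more than time in culture does. Your reference cannot fix that, because a failing HyPerRed gives a low ratio just as low peroxide does. The effect is only thinly documented, in flies, so test spare wells of every line weekly.

Measure background in organoids without sensors, and be suspicious if both sensors dim together. Challenge permeabilized iNap1 wells with 100 µM cumene hydroperoxide followed by 40 µM NADPH. For HyPerRed, use 600 µM peroxide followed by 10 mM pyruvate. These are fly tissue conditions that will need tuning.

Analyse only weeks when all lines are detectable and respond, recording how many organoids per line were too dark to measure. For responsive iNap1, calculate (Rbaseline − Rmin)/(Rmax − Rmin) from your resting and challenged ratios. Values near one suggest saturation. Check pH too.

Also fix extra wells at week four for 4-hydroxynonenal staining, so that you have a lipid damage endpoint whatever happens to the sensors.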